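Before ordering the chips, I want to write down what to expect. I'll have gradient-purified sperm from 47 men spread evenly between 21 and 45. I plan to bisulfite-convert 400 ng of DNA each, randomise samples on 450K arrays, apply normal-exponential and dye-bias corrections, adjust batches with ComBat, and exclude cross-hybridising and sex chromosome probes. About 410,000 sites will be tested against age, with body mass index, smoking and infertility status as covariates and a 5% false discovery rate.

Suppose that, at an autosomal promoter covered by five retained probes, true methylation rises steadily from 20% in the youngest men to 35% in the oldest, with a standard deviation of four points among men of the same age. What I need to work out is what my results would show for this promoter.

The true slope is 15 points over 24 years, or about 0.63 points per year. Evenly spread ages have a standard deviation near seven years, so 47 men with a residual standard deviation of four points give a standard error of roughly 0.085 points per year. The t statistic would be about 7, corresponding to a p value of roughly 10⁻⁸ to 10⁻⁹. Even a Bonferroni threshold for 410,000 tests is only 1.2 × 10⁻⁷, and the false discovery threshold will usually be more lenient.

One concern is that the probes could report something other than methylation. Cross-hybridising probes have been removed, but a variant under a remaining probe could still distort some men's readings. Such a variant would rarely track age or affect all five probes. The two probe chemistries also differ in dynamic range, which background and dye corrections do not fully remove. Each probe is compared with itself across men, however, so the main consequence is modest compression of the slope, and 20–35% lies well within the responsive range.

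Processing could also weaken the signal. ComBat can remove real variation when batches are confounded with age, but randomisation makes a large loss unlikely. Adding two points of technical noise would raise the residual standard deviation only to about 4.5, leaving t near 6.5. The covariates would cost much more precision only if they were strongly correlated with age.

The results should therefore show a concordant gain of methylation with age across the promoter, at about 0.005–0.006 beta units per year, or roughly 12–15 points from youngest to oldest. Absolute values may sit a few points away from 20% and 35%. Most or all five probes should pass the 5% false discovery rate, although one noisy probe could miss, and the signal would reflect the real change in sperm methylation.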